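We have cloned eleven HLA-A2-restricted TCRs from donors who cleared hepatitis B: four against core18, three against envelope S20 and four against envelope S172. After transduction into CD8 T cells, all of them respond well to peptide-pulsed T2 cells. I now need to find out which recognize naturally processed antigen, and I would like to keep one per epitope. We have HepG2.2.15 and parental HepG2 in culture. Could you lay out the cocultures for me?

Screen from the first experiment on targets that differ in both antigen level and cell background. HepG2.2.15 presents core18 and S20 well, but an S172 TCR can ignore it and still kill infected liver cells. Used alone, it could cost you all four S172 candidates. Low envelope expression combined with modest avidity may explain this, and the HepG2 background may contribute. The evidence covers only two TCRs against this epitope, so the cause is unsettled.

1. Add HeLa stably expressing HLA-A2 and transiently transfected with full-length S, checking that the construct matches your epitopes. Use a core construct for the core18 group. Run high-envelope HepG2-SML beside HepG2.2.15, with parental HepG2 and mock-transfected HLA-A2 HeLa as negatives.
2. Titrate effector-to-target ratios from 1:1 to 1:50, counting only TCR-positive cells. Measure both IFN-γ and target viability, since killing can come with little cytokine. Allow 72 hours for hepatoma targets.
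3. Treat a target as informative for an epitope only when some TCR against that epitope responds antigen-specifically. Your core18 and S20 receptors cannot vouch for S172. If a whole group is silent, try both more antigen and another background.
4. Drop a receptor for nonrecognition only if it fails on an informative target. Also drop any that react to the negatives.
5. Rank survivors within each epitope. CD8 peptide titrations may overlap, so test purified, transduced CD4 cells for coreceptor independence. Rely on function, because multimer staining can mislead.
6. Confirm finalists on infected, differentiated HepaRG expressing HLA-A2. Remove hydrocortisone when adding T cells and stop at about two days, as the targets tolerate this change poorly. Measure IFN-γ, ALT, HBeAg and viral DNA, reporting DNA per well because T cell proliferation distorts per-cell values.

Even that last assay does not prove presentation in patients' hepatocytes.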